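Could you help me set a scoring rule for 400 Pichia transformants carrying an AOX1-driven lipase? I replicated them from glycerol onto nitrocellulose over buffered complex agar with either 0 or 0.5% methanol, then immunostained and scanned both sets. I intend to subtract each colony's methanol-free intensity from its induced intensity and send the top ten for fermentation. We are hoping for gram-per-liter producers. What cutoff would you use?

Score against an empty-vector strain processed alongside the clones, and drop the paired subtraction. Strong secretors can stain fully without methanol, probably because modest uninduced output saturates detection, so your best clones could score zero.

Repeat the blot with that control if necessary, and shortlist the darkest induced colonies, including those dark on both plates. Choose your ten by Western blotting serially diluted supernatants from induced cultures of equal density. Evidence for this plate effect is limited, so include uninduced cultures of a few doubly dark clones to check it.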